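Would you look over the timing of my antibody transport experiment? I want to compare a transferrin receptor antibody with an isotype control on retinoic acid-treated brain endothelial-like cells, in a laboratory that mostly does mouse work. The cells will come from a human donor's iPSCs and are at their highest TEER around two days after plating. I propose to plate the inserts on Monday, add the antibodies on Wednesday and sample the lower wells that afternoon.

Go ahead on Wednesday. I would move the date if you were using mouse ES-derived cells such as ESC-D3, whose resistance builds for about a week after seeding and is still low at two days. What settles it is that your cells are human iPSC-derived and reach their highest TEER at the time you have chosen. A longer culture risks testing the antibodies after the barrier has begun to loosen. Take your normal blank-corrected TEER readings that morning, share the passing inserts evenly between the two antibodies, and sample in the afternoon.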